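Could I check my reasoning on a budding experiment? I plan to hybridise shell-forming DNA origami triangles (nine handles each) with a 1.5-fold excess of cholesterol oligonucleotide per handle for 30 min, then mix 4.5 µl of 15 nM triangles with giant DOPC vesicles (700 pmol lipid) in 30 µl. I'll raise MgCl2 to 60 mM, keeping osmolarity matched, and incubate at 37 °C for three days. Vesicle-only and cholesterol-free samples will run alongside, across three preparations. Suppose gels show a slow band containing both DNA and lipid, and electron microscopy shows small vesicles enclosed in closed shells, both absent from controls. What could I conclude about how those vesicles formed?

Your cholesterol-free control removes both membrane binding and anchor insertion, so it is worth asking whether the anchors alone could cause budding by expanding the outer leaflet. You have about 68 fmol of triangles and 0.9 pmol of cholesterol oligonucleotide, against roughly 350 pmol of outer-leaflet lipid. Complete insertion would add only about 0.1 to 0.2% in area. A bud a few tens of nanometres across needs a leaflet area difference of tens of percent. Even clustered beneath a shell, the anchors would supply roughly 1%, and they would not explain the closed cage.

Shells might also capture small vesicles already in your preparation. However, these would have to be small enough to fit, and most lipid, and hence most binding surface, should belong to much larger vesicles. Capture is probably a minor route unless your vesicle-only grids show abundant shell-sized vesicles.

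You could reasonably conclude that membrane-bound triangles most likely assembled into curved shells, drawing membrane outward from the giant vesicles and pinching it off as DNA-coated buds. The gel supports association in solution, and the microscopy shows enclosure. These endpoints would not reveal how the neck breaks. Cholesterol-bearing triangles with their assembly contacts disabled would directly confirm that assembly is required.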